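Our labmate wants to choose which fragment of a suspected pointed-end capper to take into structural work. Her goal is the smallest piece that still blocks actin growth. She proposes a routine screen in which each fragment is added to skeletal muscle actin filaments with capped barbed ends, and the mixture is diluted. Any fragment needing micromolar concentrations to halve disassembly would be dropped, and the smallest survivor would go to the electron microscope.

The screen selects for holding subunits on, while her structure is meant to explain keeping them off. These potencies diverge for human SH3BGRL and SH3BGRL-3 on purified skeletal muscle actin, where growth is around 100 to 250 times more sensitive than disassembly. They coincide for tropomodulin-3. Should a fragment resemble the former pair, she could discard the very piece she wants.

Before rejecting one, she should incubate it with seeds (0.8 µM filamentous actin, 8 nM capping protein) at final doses of 0, 0.01, 0.1 and 1 times its disassembly midpoint. She should then add 2 µM actin, 8% pyrene-labeled, in polymerization buffer and read initial fluorescence slopes, including a 0.2 µM tropomodulin-3 control. Strong low-dose inhibition calls for full titrations in both assays, with both midpoints reported.

"Is that guaranteed to find my fragment?" she might ask.

No. A fragment that starts new filaments could hide its inhibition, so inspect apparent failures by microscopy. One that ties up monomers can imitate capping, so test micromolar inhibitors by sedimentation velocity. Take forward the smallest fragment that strongly blocks growth at low doses.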